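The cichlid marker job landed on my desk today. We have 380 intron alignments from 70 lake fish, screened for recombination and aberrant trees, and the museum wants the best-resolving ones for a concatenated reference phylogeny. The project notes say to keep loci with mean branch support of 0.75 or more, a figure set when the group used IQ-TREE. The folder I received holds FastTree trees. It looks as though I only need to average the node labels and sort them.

Those labels will not work with that threshold. FastTree usually scores the same alignment well above IQ-TREE, so 0.75 could admit weak markers along with good ones. I will rebuild the trees using `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, take each mean over all internal branches, counting zeros, and divide by 100 before applying 0.75. The size of the difference is uncertain for fish introns, but plotting the new means against the old will show it. The museum gets the list based on IQ-TREE.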